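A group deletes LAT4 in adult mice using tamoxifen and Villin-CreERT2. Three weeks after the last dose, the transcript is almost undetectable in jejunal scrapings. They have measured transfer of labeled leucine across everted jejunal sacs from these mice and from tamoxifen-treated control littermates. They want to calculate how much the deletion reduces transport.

A hasty calculation would understate the transporter's contribution if cells still carried protein made before deletion. Whether they do follows from how protein leaves a tissue.

Suppose synthesis stops at time zero. With degradation rate constant d and cell replacement rate constant r, the amount of protein P changes at a rate of −(d + r)P. The fraction remaining is therefore approximately

P(t)/P(0) = exp[−(d + r)t].

In kidney tubules, r is close to zero, so a stable transporter lingers for weeks after its mRNA disappears. That setting calls for about five weeks with a booster, a separate cortical blot, and a high-protein diet to overcome spare capacity.

These samples, however, are jejunum. Villin-CreERT2 recombines in crypt stem cells, whose descendants replace the absorptive cells every three to five days. Even with d = 0 and r = 0.2 per day, the fraction at 21 days is exp(−4.2), or under 2%. The cells holding the old protein have been shed.

The usual comparison is therefore right, with no further wait. Normalize transfer to tissue mass, average the sacs within each mouse, and report 1 − (knockout mean / control mean) with a confidence interval.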